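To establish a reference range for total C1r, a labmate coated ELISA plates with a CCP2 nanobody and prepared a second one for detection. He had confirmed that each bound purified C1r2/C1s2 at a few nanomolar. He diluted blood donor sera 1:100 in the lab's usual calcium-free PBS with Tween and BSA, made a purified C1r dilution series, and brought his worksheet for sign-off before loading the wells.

The diluent lacks calcium, but it also lacks a chelator. Serum brings its own calcium, including the ions bound within C1, and plain PBS cannot be relied on to strip them away. C1r may thus remain packaged with C1q and C1s at 1:100, despite equilibrium estimates to the contrary. That packaging probably blocks these nanobodies, however well they bind isolated tetramer, and abundant C1r could read as absent.

He should remake the samples and standards in PBS, 0.05% Tween-20 and 0.5% BSA supplemented with 5 mM EDTA. After the initial 1:100 step, he should dilute further in that mixture to reach the standard range, then allow two hours of capture at 37 °C before washing and detecting.

Masking is an inference from scant evidence, so his original tubes make useful controls. Running both sets together should show EDTA lifting the sera while leaving purified C1r unchanged. I would sign off on a reference range once corrected dilutions agree, additional EDTA changes nothing, matched EDTA plasma agrees, and C1s and C1r-depleted serum give background readings.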